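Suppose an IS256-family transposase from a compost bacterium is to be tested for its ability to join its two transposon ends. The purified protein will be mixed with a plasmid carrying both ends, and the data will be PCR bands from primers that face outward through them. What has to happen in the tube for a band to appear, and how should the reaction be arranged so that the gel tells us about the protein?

A true band requires a junction, and a junction requires both active enzyme and usable DNA. A blank therefore cannot distinguish bad protein from unsuitable donor. Plasmid preparations are mostly supercoiled, and the related ISCth4 transposase detectably joins ends on linear donor but not supercoiled donor, for reasons still unsettled. Your enzyme may share that preference. It follows that you should cut some donor once, outside the ends, flanks and amplified stretch, and react it alongside uncut plasmid. Sequence candidate junctions, because background also amplifies. Use cut donor unless uncut yields enough verified product.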